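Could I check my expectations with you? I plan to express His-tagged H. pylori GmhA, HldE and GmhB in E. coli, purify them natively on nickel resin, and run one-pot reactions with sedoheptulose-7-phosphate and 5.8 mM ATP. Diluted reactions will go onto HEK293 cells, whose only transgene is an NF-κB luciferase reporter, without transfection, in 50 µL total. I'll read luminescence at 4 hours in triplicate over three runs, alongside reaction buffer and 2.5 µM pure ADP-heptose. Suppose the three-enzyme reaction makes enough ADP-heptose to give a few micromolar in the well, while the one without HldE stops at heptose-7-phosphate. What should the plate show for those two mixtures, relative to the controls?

The readout depends on ADP-heptose entering intact cells and activating their own ALPK1–TIFA pathway. HEK293 cells have that pathway, and ADP-heptose gets in without transfection at low micromolar concentrations. Four hours is enough for luciferase to accumulate. Heptose-7-phosphate is not an effective ALPK1 agonist, and neither is leftover sedoheptulose-7-phosphate.

My main question is whether material carried over from E. coli could activate both mixtures. Endotoxin and lipoproteins are likely to be present, but these cells lack meaningful TLR4 and TLR2 responses. They can respond to flagellin through endogenous TLR5, although common BL21 strains make little of it. Free bacterial ADP-heptose should largely wash through the nickel column, and host HldE would have to survive purification in useful amounts to complete the pathway. After washing and dilution, none of these is likely to approach the effect of micromolar product. If the mixture without HldE did give a signal, enzymes incubated without sugar substrate would be the informative follow-up.

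ATP also deserves a thought, since 5.8 mM is high and HEK293 cells have purinergic receptors. A tenfold to hundredfold dilution would leave at most roughly 60 to 600 µM. That can trigger calcium signalling, but it is a poor NF-κB stimulus in these cells, and your buffer control covers it provided it contains ATP at the same dilution.

I would expect the three-enzyme mixture to give a clear rise in luminescence over buffer, in the same range as 2.5 µM pure ADP-heptose, while the mixture without HldE stays at or near the buffer level. The two positive signals need not match exactly, because their concentrations differ and the response may be nearing saturation. That pattern would support HldE-dependent production of an active heptose metabolite.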